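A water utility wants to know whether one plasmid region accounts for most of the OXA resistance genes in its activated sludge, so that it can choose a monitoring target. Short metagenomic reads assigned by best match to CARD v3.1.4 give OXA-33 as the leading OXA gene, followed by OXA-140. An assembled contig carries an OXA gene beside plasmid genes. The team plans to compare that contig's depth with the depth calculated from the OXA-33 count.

A gene of length L at depth D yields about N = DL/r reads of length r. Its depth is therefore Nr/L, provided that N includes all its reads.

Best-match assignment breaks that condition when references share sequence. Here OXA-33 and OXA-140 are shortened duplicates of OXA-4, so N is divided among labels. One label underestimates depth, falsely suggesting that some copies of the region lack the gene.

To recover N, align the references against their family and merge contained entries into their full-length allele, retaining every containing allele as a candidate. This points to OXA-4, however familiar OXA-1 may be. Search with ties retained to measure ambiguity. Confirm that the complete assembled gene distinguishes the allele, inspecting reference coverage and runners-up. Then map nucleotide reads back, check evenness and distinguishing bases, and count each read once. Supported variants stay separate.

For confirmed OXA-4, the required ratio is (N / 831) / (contig reads / contig length), since r cancels. A value near one supports this context. Higher values suggest additional contexts, and lower values suggest copies without the gene. None establishes the host.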